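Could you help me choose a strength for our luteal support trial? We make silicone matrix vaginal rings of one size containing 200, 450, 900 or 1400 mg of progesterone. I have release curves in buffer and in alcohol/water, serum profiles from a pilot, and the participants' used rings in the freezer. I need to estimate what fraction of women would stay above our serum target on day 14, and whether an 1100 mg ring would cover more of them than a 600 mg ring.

Assay the used rings first, and subtract what remains from the starting content. Progesterone dissolves poorly and can apparently saturate the small volume of vaginal fluid despite continuous absorption. Your two candidates could therefore deliver the same dose, however well alcohol/water separates them. Overlapping buffer curves warn of this ceiling, and similar losses from different worn strengths confirm it.

Next, fit each alcohol/water curve as a burst plus two exponential pools. Hold the amounts fixed, divide both rates by (1 + γ), and solve for the γ that matches mean release during wear. Do this separately for every strength, since a shared factor cannot reproduce a plateau. Interpolate γ and the curve parameters at 600 and 1100 mg.

Use the slowed rates in a population pharmacokinetic model fitted jointly to serum levels and individual ring losses, then simulate day 14. Evidence for this approach is limited, so first check that it predicts a withheld strength's exposure and peak within 10%. If both candidates lie on the plateau, expect little extra coverage from 1100 mg.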